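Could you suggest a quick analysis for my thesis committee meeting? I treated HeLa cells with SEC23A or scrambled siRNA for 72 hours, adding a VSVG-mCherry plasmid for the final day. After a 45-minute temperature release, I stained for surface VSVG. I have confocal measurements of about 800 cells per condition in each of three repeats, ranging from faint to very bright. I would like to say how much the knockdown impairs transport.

One average, or a brightness cap, could make the knockdown look harmless, because SEC23B probably compensates until cargo load is heavy.

Keep the healthy bright cells, imaged without saturation. In each repeat, fix low, medium and high mCherry boundaries from the control, starting with its top fifth as high, and apply them to both conditions. Calculate background-corrected surface/total signal per cell, then report 100 × (1 − knockdown median / control median) separately for each class and repeat. Make high expressers your main comparison. The evidence for this pattern is limited, so check that it survives shifting the cutoff.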